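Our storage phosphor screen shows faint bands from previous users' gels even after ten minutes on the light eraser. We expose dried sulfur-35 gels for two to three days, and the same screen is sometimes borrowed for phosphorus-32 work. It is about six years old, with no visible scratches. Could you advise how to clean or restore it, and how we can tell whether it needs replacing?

The likeliest cause is incomplete erasure after a strong phosphorus-32 exposure, which is usually reversible. Erase for 30 to 60 minutes and check that all the eraser's lamps work. Six years is not in itself a reason to replace a screen.

To identify the cause, scan immediately after erasing, then erase again, leave the screen in a clean, empty cassette for three days and rescan.

- Bands that appear immediately and weaken with each erasure are residual images. Repeat the long erasure or try another eraser, since lamps dim with age.
- Bands that build up in the dark suggest contamination, although severe overexposure can also reappear. Survey the screen and cassette, remembering that a Geiger counter can miss small amounts of sulfur-35. Wipe with a lint-free cloth and the manufacturer's recommended screen cleaner, then dry and erase. Count the wipes by scintillation and treat them as radioactive waste.
- Fixed patches that respond poorly to a uniform test exposure indicate damage, often from moisture, which cleaning will not repair.

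Replace the screen if its response is uneven, or if ghosts in the three-day blank still rival your weakest bands after cleaning and several erasures. Meanwhile, place gels on a clear area.

Ideally, keep a separate screen for sulfur-35 and dry gels thoroughly, as protective wrap blocks much of the signal. Phosphorus-32 users should wrap their gels and erase straight after scanning.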